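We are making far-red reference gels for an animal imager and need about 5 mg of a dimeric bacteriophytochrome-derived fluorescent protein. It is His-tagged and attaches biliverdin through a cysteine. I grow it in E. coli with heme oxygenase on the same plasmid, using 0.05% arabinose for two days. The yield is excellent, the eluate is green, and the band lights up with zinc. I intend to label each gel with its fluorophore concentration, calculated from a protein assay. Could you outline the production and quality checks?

Settle the inducer concentration before you scale up. Strong induction can leave most chains without chromophore, probably because the cells make protein faster than they supply biliverdin. Neither a shared plasmid nor a long culture guarantees that they catch up. Your protein assay counts empty chains too, while color and zinc staining show only that some chains are loaded. Your labels could therefore be several times too high.

1. Grow parallel cultures at 0.05% and 0.005% arabinose, and purify them identically. This comparison matters most, because weaker induction can turn a mostly empty preparation into a mostly loaded one.
2. Run denaturing intact-protein LC-MS on each. Sum the spectra across the elution of both the empty (apo) chain and the loaded (holo) chain, which is about 583 Da heavier.
3. Deconvolute and calculate f = holo/(apo + holo) from the intensities, assuming similar ionization. This works because your chromophore is covalently attached. Each dimer averages 2f chromophores, and that number may exceed one.
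4. Choose the condition by f as well as yield, growing more culture if necessary.
5. To approach saturation, give the weakly induced material a tenfold molar excess of biliverdin. Try 40 µM protein and 400 µM biliverdin in PBS with 10% fetal bovine serum, shaken for 24 hours at 37 °C.
6. Repurify on nickel resin to remove serum and free pigment, then repeat the LC-MS. The apo peak should shrink, and chromophore absorbance per unit of protein should rise.
7. Label each gel with its chain concentration multiplied by that batch's final f.

This advice rests on limited experience with smURFP, so your own titration must decide the dose. Do not count on added biliverdin to saturate a poorly loaded batch, since that is unproven, or to rescue a variant that cannot attach it.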